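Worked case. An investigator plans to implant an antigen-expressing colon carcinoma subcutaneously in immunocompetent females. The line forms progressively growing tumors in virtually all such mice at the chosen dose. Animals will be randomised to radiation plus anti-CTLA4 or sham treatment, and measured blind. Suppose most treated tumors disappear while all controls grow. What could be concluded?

A recognisable graft in an intact host raises the possibility of early rejection, which can thin a cohort or masquerade as cure. With strongly antigenic lines that establish poorly, a single 200 µg intraperitoneal dose of depleting anti-CD8 at inoculation can carry grafts through that period.

The problem requires an early response strong enough to stop tumors establishing. This line grows reliably in these very hosts, and the controls would confirm it. There is no lost cohort to rescue, and interfering at implantation could itself prevent cures.

The ordinary conclusion would therefore hold: the combination clears tumors in this model. The investigator should implant without depletion, randomise as planned, and report the tumor-free fraction in each arm.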